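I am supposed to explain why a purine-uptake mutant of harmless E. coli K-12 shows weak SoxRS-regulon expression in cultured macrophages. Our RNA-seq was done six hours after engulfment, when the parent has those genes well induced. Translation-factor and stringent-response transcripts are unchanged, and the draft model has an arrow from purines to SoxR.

That arrow assumes the mutant can still turn other genes on. The unchanged transcripts do not establish this, because an idle cell can retain normal RNA proportions. I will trigger an anhydrotetracycline-inducible fluorescent reporter in both strains inside macrophages, at one hour and at six, scoring the fraction above vehicle background and checking viability. The first pulse shows that the reporter works there. If only the mutant goes dark later while remaining viable, I am looking at quiescence. If it still responds like the parent, I can start investigating SoxR.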